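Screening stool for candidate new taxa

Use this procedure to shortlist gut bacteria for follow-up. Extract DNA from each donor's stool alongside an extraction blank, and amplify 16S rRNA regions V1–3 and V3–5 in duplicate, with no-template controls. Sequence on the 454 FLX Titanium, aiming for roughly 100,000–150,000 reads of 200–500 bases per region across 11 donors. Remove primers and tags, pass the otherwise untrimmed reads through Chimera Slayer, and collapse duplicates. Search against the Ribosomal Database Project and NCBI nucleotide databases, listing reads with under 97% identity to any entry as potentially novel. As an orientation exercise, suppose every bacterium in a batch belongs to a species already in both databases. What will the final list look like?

With perfect reads, every sequence would match a known species and the list would be essentially empty. The question is whether artifacts can carry a read past the 3% threshold, which takes only about 7 differences in 200 bases or 16 in 500.

Typical 454 reads have roughly 1% error or less, but errors are unevenly distributed. Homopolymer insertions and deletions and deteriorating read ends leave a minority much worse, and this procedure neither quality-trims nor denoises them. Chimera Slayer does not correct those errors, and it also misses some chimeras, particularly in short reads or when the breakpoint lies near an end.

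Across 200,000–300,000 reads, even an illustrative 0.5% crossing the threshold would give 1,000–1,500 false candidates. Collapsing duplicates removes few, because most faulty reads are unique. Clean blanks offer no protection, since the artifacts arise from the sample's own DNA.

Before shortlisting real samples, trim and denoise the reads, add abundance-based chimera detection, and require candidates to recur in independent PCRs. Run a mock community to measure the remaining false-positive rate, and confirm candidates with full-length sequences.

For this batch, expect a long list, roughly hundreds to thousands of apparently novel sequences, mostly singletons just below 97% identity to common gut bacteria. None will represent a new taxon.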